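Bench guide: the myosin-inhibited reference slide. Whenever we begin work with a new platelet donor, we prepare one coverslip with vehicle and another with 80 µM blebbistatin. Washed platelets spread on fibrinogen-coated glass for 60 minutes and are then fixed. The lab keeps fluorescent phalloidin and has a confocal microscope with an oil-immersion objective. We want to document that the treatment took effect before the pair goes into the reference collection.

Use ordinary confocal morphology for this check. Appearance becomes a poor guide at low blebbistatin doses, around 1 to 3 µM, where force falls but shape and adhesion length hardly change. Detecting that state requires super-resolution measurements of packing within adhesions and bundles. This slide receives 80 µM, far above the roughly 16 µM at which outline and alignment start to respond. Inhibition should be nearly complete, so STED and STORM are unnecessary.

1. Stain both coverslips with the same phalloidin solution for the same time. Matched staining keeps differences in brightness from affecting how outlines and fibres are detected.
2. Code the slides before imaging, so that nobody favours abnormal cells on the treated one.
3. Focus on the actin near the glass and collect several fields with unchanged settings. Aim for about 20 to 50 separate cells per condition, because touching cells give false outlines.
4. Segment each cell by the same rule and calculate circularity as 4π × area ÷ perimeter². Strong inhibition makes edges irregular, which lowers this value.
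5. Score actin alignment with one method throughout. Control cells generally contain ordered bundles, and treated cells should lose much of that order.
6. Count actin nodules, the small bright foci within the cell. An increase provides further evidence of strong inhibition.
7. Note spread area, but leave it out of the acceptance decision. Platelets can spread fully even when myosin is blocked.
8. Decode the slides and compare the treated summary with the same donor's vehicle summary, since baseline morphology varies between people.
9. Accept the pair if treatment gives less regular outlines, poorer alignment and more nodules. If the slides look alike, check the stock, dilution and light exposure, then repeat the preparation. Blue light inactivates blebbistatin, and this dose should produce a visible change.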